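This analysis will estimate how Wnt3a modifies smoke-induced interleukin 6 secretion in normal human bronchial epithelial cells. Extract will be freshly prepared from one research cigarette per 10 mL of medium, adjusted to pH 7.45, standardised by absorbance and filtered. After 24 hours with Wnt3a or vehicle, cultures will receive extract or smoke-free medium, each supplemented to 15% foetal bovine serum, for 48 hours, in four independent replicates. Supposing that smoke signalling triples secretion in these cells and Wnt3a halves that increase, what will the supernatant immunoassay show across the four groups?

Let's start with the arithmetic. If control secretion is 1 and Wnt3a alone does nothing, we expect 1 for Wnt3a, 3 for smoke and 2 for both.

Now we follow the interleukin 6, which needs living cells to make it. No extract dilution is specified, so adding serum leaves about 85% of stock strength for 48 hours. Such stocks are normally diluted roughly tenfold or more. Adjusting pH and filtering leave acrolein and other reactive compounds in solution, and absorbance only standardises the dose. Could serum protect us? It supplies roughly tens of micromolar thiol, probably too little for the combined aldehyde and oxidant load. We should expect glutathione depletion and extensive death, with little stored cytokine to release.

Once secreted, could the cytokine stick to plastic or lose its epitopes? Serum limits both, so these losses should be secondary to lost production.

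We will therefore most likely see baseline levels with vehicle and Wnt3a alone, and both smoke groups similarly low, below control and possibly near the detection limit. Wnt3a's effect would be hidden. We should first titrate the extract, roughly 1 to 10%, choose a dose preserving about 90% viability at 48 hours, and check recovery of spiked interleukin 6.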